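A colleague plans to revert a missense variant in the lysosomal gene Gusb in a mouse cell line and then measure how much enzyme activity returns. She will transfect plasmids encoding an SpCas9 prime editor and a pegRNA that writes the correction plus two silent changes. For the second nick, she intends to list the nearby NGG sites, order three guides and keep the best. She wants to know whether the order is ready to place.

The order needs one more search. A PE3b guide matches the edited sequence and is designed to nick mostly after correction, and an NGG-only list can miss a useful one. SpCas9 recognizes NAG weakly, yet for at least one site in a mouse cell line, with plasmid delivery and silent changes, an NAG PE3b guide modestly improves on having no nicking guide while indels stay well under 1%. Overlooking such a guide could leave her with ordinary PE3 guides, which also nick unedited DNA and risk more indels.

She should write out the corrected sequence, silent changes included, and look on the strand opposite the pegRNA's nick for edit-matching guides at both NGG and NAG.

Whether Gusb benefits is for her own cells to show. She should transfect any NAG candidate, her NGG candidates and a non-targeting guide in triplicate, holding editor, pegRNA and total guide amount constant. She should then sequence for correction and indels against untreated cells.

My recommendation is to widen the order and run the enzyme assay with whichever condition corrects most at an acceptable indel level.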